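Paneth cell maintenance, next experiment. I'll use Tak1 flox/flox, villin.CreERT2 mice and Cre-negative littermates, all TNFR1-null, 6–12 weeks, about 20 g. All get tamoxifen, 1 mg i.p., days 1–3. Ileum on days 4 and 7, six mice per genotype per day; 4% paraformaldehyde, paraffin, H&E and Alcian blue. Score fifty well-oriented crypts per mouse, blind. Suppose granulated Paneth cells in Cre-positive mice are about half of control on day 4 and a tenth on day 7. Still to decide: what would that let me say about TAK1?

Let's put the groups side by side. Both have floxed alleles, lack TNFR1 and receive tamoxifen, so those effects should largely cancel. Active Cre doesn't cancel, because only one group has it, and it can cause DNA damage and transient stress in dividing crypt cells.

Could that give us a 90% loss? Paneth cells don't divide and live roughly one to two months. Even if Cre stopped their replacement completely, we would lose only about 10–25% in a week. It would have to kill or degranulate mature cells wholesale, which is unlikely with three ordinary doses of about 50 mg/kg. Tamoxifen-treated Cre-positive mice without floxed Tak1 would formally close that gap, but Cre alone is a poor explanation for this effect.

Next we ask whether we recognise Paneth cells equally well in both groups. H&E identifies them by their granules, so a surviving cell that has emptied could go uncounted. That matters for claiming cell death, but our stated endpoint is granulated cells, and their decline would be real either way.

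We can therefore say that epithelial TAK1 is needed to maintain granulated Paneth cells in the adult ileum, and that their loss doesn't require TNFR1. Halving by day 4 is too fast for failed replacement alone, so existing cells are affected. We can't yet say that they die, that the requirement lies within Paneth cells themselves, since villin-driven deletion spans the epithelium, or that TNFR1 contributes nothing when present. Lysozyme or MMP7 staining with TUNEL and cleaved caspase-3 on the same blocks would begin to establish their fate.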